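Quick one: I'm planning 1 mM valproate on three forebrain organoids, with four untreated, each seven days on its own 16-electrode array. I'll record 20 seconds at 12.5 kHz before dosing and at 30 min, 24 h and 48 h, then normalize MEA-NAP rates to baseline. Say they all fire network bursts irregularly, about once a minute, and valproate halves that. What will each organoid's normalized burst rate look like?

On paper, the treated organoids should settle near 0.5 and the untreated ones near 1. That requires each recording to contain enough bursts to estimate a rate, though, and at one burst a minute, 20 seconds holds only a third of a burst on average.

With roughly random timing, about 72% of baseline recordings will contain no bursts, rising to about 85% once the rate is halved. Around five of your seven organoids will therefore have a baseline of zero and an undefined normalized rate. The others will usually have one baseline burst, so their later values will mostly be 0, sometimes 1 and occasionally 2, whichever group they are in. Sampling at 12.5 kHz cannot supply the missing events.

You will get mostly undefined values and zeros, with no recognizable halving. Record for about 30 minutes per time point, centring the early window on 30 minutes. That gives roughly 30 baseline bursts against 15 after dosing, enough for ratios that scatter around 0.5 and 1.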